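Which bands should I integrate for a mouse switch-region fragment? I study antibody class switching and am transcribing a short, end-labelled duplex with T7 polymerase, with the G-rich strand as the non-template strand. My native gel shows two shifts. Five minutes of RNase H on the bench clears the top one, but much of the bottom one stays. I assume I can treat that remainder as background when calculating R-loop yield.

That remainder could still be R-loop. A displaced strand folded into a stable G-quadruplex can make digestion incomplete, particularly when its loops are short, so subtracting it risks understating your yield.

Integrate both shifts in the untreated sample and divide by that lane's whole DNA signal. To justify including them, show that transcription with ITP instead of GTP eliminates both, that 7-deaza-GTP eliminates only the top one, and that untranscribed, quadruplex-folded DNA runs lower. Findings vary between groups, so try longer and warmer digestions on your fragment too.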